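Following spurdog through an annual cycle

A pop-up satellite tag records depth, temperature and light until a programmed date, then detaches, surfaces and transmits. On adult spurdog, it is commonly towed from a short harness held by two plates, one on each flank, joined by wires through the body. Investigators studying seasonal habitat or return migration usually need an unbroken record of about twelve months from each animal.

Place the plates so that the anterior wire traverses the cartilaginous base of the first dorsal spine, with the posterior wire parallel in muscle. Although a site further back conveniently avoids the spine, muscle alone lets wires migrate, and tags may be shed after six to seven months. Half a year's retention therefore cannot validate an annual attachment.

Determine needle depth on a comparable carcass, keeping clear of the hard spine and vertebral column. Experience is limited to a few pregnant females and to one year, so examine recaptured animals for wire displacement.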